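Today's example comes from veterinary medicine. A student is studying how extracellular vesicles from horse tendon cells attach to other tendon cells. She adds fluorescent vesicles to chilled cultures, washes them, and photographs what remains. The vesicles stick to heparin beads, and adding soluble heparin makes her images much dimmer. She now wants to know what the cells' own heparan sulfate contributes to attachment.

You might call it the receptor, but it could just as well be a barrier. Heparin is more heavily sulfated and binds more partners, so competition cannot tell us. Heparin blocks fibroblast vesicles too, yet stripping heparan sulfate from those vesicles or their recipient fibroblasts can double binding or more.

She therefore needs to remove it, with a camera ready for a gain. Write this down: set exposure using a digested pilot, and keep detection linear from a tenth to five times control. If controls already fill the range, the increase gets clipped.

She treats cells with heparinases I and III at 1.2 and 0.6 milliunits/mL for an hour at 37°C, alongside mock and chondroitinase ABC wells, and confirms removal by staining. She then binds vesicles for an hour at 4°C and compares fluorescence per nucleus across independent paired experiments. Less binding supports an attachment site, and more supports a barrier.

Laboratories disagree on the direction, so for tendon cells, or any cells of yours, it has to be measured.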